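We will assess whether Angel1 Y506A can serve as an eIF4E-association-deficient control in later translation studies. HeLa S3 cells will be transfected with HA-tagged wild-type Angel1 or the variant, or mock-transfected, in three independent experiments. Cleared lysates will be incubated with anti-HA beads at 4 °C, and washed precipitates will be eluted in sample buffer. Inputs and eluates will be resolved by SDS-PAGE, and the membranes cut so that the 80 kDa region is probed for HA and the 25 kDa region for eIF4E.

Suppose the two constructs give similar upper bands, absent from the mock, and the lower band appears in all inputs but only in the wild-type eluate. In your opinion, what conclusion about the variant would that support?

A missing partner band could simply reflect less bait, since a substitution can destabilise a protein or reduce its expression. To explain this result, however, the variant would have to be recovered at a small fraction of the wild-type level. The HA bands are similar in the material examined, including the eluates, and eIF4E is present in every input. Provided that the exposures are not saturated, a modest difference in abundance would not turn a clear band into none.

The elution step also deserves attention. Sample buffer strips antibody chains from anti-HA beads, and the light chain runs near 25 kDa, almost on top of eIF4E. A secondary antibody could detect it there. Yet all three samples receive the same beads and buffer, so light chain would appear in the mock and variant eluates too. Their empty lanes exclude that explanation, and likewise exclude eIF4E sticking to the bead matrix. The HA tag is common to both constructs and cannot account for the difference either.

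Finally, washing can remove a weakly bound partner, so an empty lane does not demonstrate zero affinity inside cells. The wild-type complex survives the same washes, however, so the comparison still shows a substantial defect.

The result supports the conclusion that Y506A strongly impairs Angel1's association with eIF4E, reducing it below detection under these conditions without an evident loss of Angel1 protein. The variant is a reasonable eIF4E-association-deficient control for the translation studies, used at expression levels matched to the wild type.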